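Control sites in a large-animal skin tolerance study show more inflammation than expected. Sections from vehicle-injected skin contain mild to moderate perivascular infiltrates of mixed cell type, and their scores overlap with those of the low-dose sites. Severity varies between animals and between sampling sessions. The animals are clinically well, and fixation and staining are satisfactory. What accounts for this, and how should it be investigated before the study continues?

The likeliest cause is the procedure shared by all sites, particularly shaving, scrubbing or needle trauma, which would also explain variation between sessions. In horses, at least, shaved and scrubbed skin can look normal days later yet still be microscopically ulcerated and inflamed. Vehicle irritation comes next, followed by background dermatitis, such as from insect bites.

1. Have existing slides rescored blind, with epidermis and dermis scored separately, and compare scores by operator, session, body site and vehicle lot. Surface damage suggests preparation, while eosinophils suggest bites or allergy.
2. In three or four animals, biopsy untouched, prepared-only, needle-only, saline and vehicle sites at the usual interval. The first step that adds inflammation identifies the source.
3. Correct that step with gentler clipping, standardised injections or insect control. If the vehicle is implicated, check its pH, osmolality and endotoxin.

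If inflammation persists, randomise sites and compare each dose with controls from the same animal and session. Until then, the low-dose findings are inconclusive.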